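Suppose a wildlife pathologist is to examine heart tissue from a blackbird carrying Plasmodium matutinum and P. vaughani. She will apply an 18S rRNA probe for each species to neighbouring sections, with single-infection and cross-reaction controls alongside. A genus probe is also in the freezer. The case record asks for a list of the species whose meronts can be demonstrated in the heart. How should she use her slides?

Question 1. When would two specific probes be insufficient by themselves?

Answer. They would be insufficient for comparing the species' burdens. In blackbirds with both infections, their combined count can be smaller than a genus probe's count, so percentages of that combined count can mislead. Poorer sensitivity and meronts without the target sequences are both possible explanations, and neither is confirmed. One would compare with adjacent genus sections and, as a first measure still unproven in tissue, give ranges wherever the sum fell short.

Question 2. Does she need that comparison?

Answer. No. The record asks only which species can be shown to be present. A meront clearly labelled by a specific probe demonstrates that species, however many others go unlabelled. No denominator enters the conclusion.

Question 3. What should she do and write?

Answer. She should confirm that each probe stains its own control and leaves the other species unstained, then look for signal within meronts. A blank slide is recorded as "not detected", which does not mean absent. She should leave the genus probe in the freezer and list every species that gives a clear positive signal.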